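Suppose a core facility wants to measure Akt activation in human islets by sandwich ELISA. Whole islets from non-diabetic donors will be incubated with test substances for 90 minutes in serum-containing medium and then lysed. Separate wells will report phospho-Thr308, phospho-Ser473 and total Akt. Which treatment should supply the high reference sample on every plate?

Most people would reach for IGF-1. But an ELISA reports only the phosphorylation present at lysis, so a high reference requires a real rise in the islets. Under these conditions IGF-1 alone can leave both sites near baseline, for unknown reasons, and changing the detector cannot change that. IGF-1 combined with the insulin sensitizer MSDC-0160 raises both.

It follows that you need four lysates per donor: vehicle, each agent separately, and both together, all at 90 minutes. Pilot doses against both sites. For each site, calculate R = phospho-Akt / total Akt, then R(treated) / R(vehicle) within the donor. A useful reference stays reproducibly above one across several donors, and loses its rise with LY294002 pretreatment.

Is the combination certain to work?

No. Results differ between labs, so you must check with your own islets and kit. If nothing rises, test the ligand and ELISA on cells known to respond. Otherwise, use IGF-1 alone if it passes, and the combination if only that passes.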